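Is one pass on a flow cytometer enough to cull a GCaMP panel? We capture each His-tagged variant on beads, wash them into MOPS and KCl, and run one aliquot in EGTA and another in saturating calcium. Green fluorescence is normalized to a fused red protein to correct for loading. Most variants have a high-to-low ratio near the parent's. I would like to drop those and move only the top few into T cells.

Give the whole panel another pass with magnesium present. A sensor on a washed bead sees only your buffer, just as it would in a cuvette, whereas cytosol supplies about 0.5–1 mM free Mg²⁺. Millimolar magnesium can boost the low-calcium signal severalfold and leave the high one alone. Point mutants can differ enormously in that boost, and your red reference corrects only for loading. An ordinary-looking variant that stays dark in magnesium could be your best.

Split each bead batch four ways, into EGTA and saturating calcium, each with or without 1 mM free Mg²⁺. Account for EGTA binding and keep the pH near 7.2. Subtract blank-bead fluorescence, normalize to red, and sort by the saturated-to-EGTA ratio in magnesium. Make sure the darkest samples still clear background, and recheck the leaders at 0.5 and 2 mM.

Look at their saturated brightness too. Few sensors have been characterized this way, so compare your picks with the parent in T cells, using ionomycin and receptor stimulation, before throwing anything out.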